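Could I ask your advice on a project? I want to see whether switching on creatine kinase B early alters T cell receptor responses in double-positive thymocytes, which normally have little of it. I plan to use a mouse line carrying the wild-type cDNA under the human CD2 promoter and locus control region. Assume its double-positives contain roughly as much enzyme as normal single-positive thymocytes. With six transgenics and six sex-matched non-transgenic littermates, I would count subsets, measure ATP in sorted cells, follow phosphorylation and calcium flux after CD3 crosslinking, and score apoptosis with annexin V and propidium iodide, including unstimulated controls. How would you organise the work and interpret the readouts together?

I'd go ahead, processing one transgenic and its littermate together each day and treating the mouse as the replicate. Count subsets first, then split each thymus between sorting for ATP, signalling and apoptosis cultures, always comparing double-positives with double-positives.

Could any effect just be gross overexpression? That would need enzyme well beyond what thymocytes normally carry, and yours matches single-positives. You are supplying a physiological amount one stage early, which is the experiment you want.

For interpretation, I'd subtract each animal's unstimulated baseline and look for agreement across readouts. Stronger phosphorylation and calcium flux, more CD3-induced death and fewer double-positives would suggest that the enzyme amplifies receptor signals and pushes cells towards deletion. Higher ATP would support an energetic explanation, although unchanged resting ATP wouldn't exclude one, because creatine kinase mainly buffers sudden demand. Extra death equally present without stimulation would point to a general survival effect. If everything matches the littermates, early expression alone is insufficient to change these responses by an amount six pairs can detect.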